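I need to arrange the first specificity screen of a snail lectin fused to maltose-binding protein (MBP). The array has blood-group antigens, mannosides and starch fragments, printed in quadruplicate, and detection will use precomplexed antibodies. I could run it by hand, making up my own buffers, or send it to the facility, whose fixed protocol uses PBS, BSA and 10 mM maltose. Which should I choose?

Either way, the tag will be offered its own ligands, and something in solution has to outbid them. It's tempting to judge a blocker by its concentration over its Kd, but that leaves out the opposition. Tighter ligands on the slide can retain protein after the weaker ones have gone dark, probably with help from close packing and antibody clustering. A partial block thus produces something that looks like selectivity.

The facility's maltose is about 10,000 times its Kd, yet can leave MBP on maltotriose and longer starch fragments. With no prior knowledge of this lectin, I could easily write those down as its targets.

I'll run it by hand, so that I can use maltotriose, which MBP binds about six times more tightly. The fusion gets 15 minutes in PBS with 0.1% BSA and 10 mM maltotriose, and goes onto the slide in that mixture. All three washes get 1 mM. The wash dose is less well established, so I'll include matched MBP alone, with and without competitor, and raise it if the blocked control still marks the longer chains.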